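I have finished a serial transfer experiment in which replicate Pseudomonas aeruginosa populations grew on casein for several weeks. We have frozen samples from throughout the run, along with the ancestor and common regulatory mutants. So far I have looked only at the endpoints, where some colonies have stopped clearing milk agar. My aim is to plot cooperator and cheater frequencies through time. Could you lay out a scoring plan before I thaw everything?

The most important step is to test the colonies that still clear milk. Clearing reflects LasB, whereas casein growth additionally depends on the shared aminopeptidase PaAP. Isolates that lose RpoS keep their halos but cheat on PaAP, so milk alone may misassign up to roughly a quarter of a population. Their inability to grow on N-acetyl-L-glutamate (NAG) gives them away.

1. Plate each sample and pick fresh colonies at random. Run wild-type, lasR and rpoS controls throughout, at 37°C.
2. Patch every colony onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG as the only nitrogen source. Read it at 24 hours, calling marginal growth negative.
3. In parallel, patch onto quarter-strength LB agar with 4% skim milk for 18 hours, and M9 agar with 0.1% adenosine as the only carbon source for 48 hours.
4. Assign provisional classes. Cooperators pass all three tests. Milk-positive, NAG-negative isolates are rpoS-type regardless of adenosine. Those failing milk and adenosine are lasR-type if NAG-positive, and doubly deficient otherwise. Those failing adenosine alone are intermediates. Repeat other patterns.
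5. Add the three cheater classes and divide by the number scored. Plot intermediates separately.
6. Put doubtful isolates and some positives into liquid NAG medium at OD600 0.05 for 18 hours. Wild type should reach about 1.3, and nulls stay under 0.1. This can expose partial mutants that pass on agar.
7. Grow members of every class, including cooperators, alone on casein for 24 hours. Calculate m = ln(final CFU/initial CFU)/time.
8. Sequence their rpoS, lasR and psdR genes. Mutations in psdR improve peptide uptake nonsocially and can sweep within days.
9. Compete marked representatives at 1:99 against a psdR-matched cooperator for 24 hours. Cheating requires both poor solo growth and w = m(isolate)/m(cooperator) above 1.

The NAG phenotype has no known mechanism and has been checked only in a few PAO1 lineages. Use steps 7 to 9 to establish that it holds in yours.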